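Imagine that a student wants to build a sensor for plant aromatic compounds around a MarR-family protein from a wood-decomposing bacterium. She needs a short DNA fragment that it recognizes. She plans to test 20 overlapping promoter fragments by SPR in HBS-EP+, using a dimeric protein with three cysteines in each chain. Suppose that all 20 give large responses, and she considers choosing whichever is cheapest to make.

Strong SPR signals on every fragment can come from an oxidized regulator that is sequence-specific when reduced.

**1. Has she shown that any fragment will do?**

No. Her protein contains cysteines and HBS-EP+ has no reducing agent, so a specific site could be hidden. Whether oxidation is responsible in her case has to be tested.

**2. What should she run next?**

She should pass one batch of protein over all 20 fragments with and without fresh 1 mM DTT, adding it to both sample and running buffers for the reduced series. With a cysteine-containing regulator, DTT belongs in the very first screen. She should include 10, 100 and 1,000 nM protein and compare late, reference-subtracted signals as percentages of Rmax, which is captured DNA response × (dimer mass/probe mass) × 0.78.

**3. How should she act on the outcome?**

Continued binding everywhere calls for dilution, salt or competitor, plus a check for aggregation. Complete loss of binding calls for more protein, and raises the possibility that binding needs oxidation. If only a few fragments remain positive with DTT, she should align them and choose one containing their common site.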